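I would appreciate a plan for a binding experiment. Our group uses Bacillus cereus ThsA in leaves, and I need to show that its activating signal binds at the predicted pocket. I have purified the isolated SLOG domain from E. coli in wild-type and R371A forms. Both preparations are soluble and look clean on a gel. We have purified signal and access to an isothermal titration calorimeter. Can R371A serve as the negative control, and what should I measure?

Most people would first titrate the signal into each protein and compare the heats, and that is the right experiment here. R371A causes trouble in full-length ThsA expressed in leaves, where the SLOG domain appears to restrain the NADase and pocket changes can cause NAD+ loss and death without a producer. Your fragments have no catalytic domain, so there is no enzyme to release, and your readout is binding.

1. Check both preparations by size-exclusion chromatography and a thermal melt. A poorly folded mutant would tell you little about a specific contact.

2. Dialyze them against the same buffer, and prepare the signal in the final dialysate. Match the pH and measure all concentrations carefully.

3. Run a wild-type pilot at 25 °C, starting with about 20 micromolar protein in the cell and 200 micromolar signal in the syringe. Adjust these until the curve shows a transition and reaches saturation.

4. Titrate signal into buffer to measure the heat of dilution, and subtract that background.

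5. Run R371A under the same conditions as wild type, then repeat both with independent preparations.

6. Fit a single-site model if the curves support it, and report affinity, stoichiometry and enthalpy with their uncertainties. If either trace is flat, try a second temperature, since binding can produce very little heat at a particular temperature. Wild type must bind before a flat mutant trace means anything.

Saturable binding by wild type, together with much weaker or undetectable binding by a folded mutant, supports binding at the predicted pocket. Describe a flat trace as no detectable binding at the concentrations tested, and state that the result concerns the isolated domain. You can book the instrument with the two proteins you already have.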